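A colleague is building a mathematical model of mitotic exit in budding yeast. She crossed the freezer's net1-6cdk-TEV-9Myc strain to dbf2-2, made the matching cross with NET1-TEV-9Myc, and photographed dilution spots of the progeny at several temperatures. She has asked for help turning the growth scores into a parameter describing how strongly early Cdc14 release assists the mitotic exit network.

Hold off on fitting, because the parameter could come out with the wrong sign. With TEV-9Myc attached, net1-6cdk reportedly aggravates dbf2-2, yet without it the allele suppresses. Her matching cross cannot reveal an effect that needs both tag and substitutions. She should put only the substitutions into native NET1, sequence the gene, and repeat the cross. The reversal rests partly on unpublished observations, so she should spot the old strains alongside. Even then, growth alone cannot fix the parameter, since it does not measure exit timing and the substitutions may have other effects.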